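On a galactose plate, yeast making a potent enzyme fail to grow, and so can yeast making its "dead" mutant. You might decide that catalysis is irrelevant. But the mutant probably keeps a trace of activity, and galactose induces an enormous amount of it.

Now take a plant hormone receptor rebuilt to recognise a different chemical. At high doses it still responds weakly to the old hormone, probably through leftover affinity. In both cases, quantity seems to make up for a handicap.

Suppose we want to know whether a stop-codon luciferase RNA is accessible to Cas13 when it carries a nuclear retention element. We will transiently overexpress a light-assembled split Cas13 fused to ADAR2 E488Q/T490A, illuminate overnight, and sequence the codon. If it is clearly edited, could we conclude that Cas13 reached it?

We are assuming that an enzyme lacking assistance does nothing, when abundance can turn feeble activity into a respectable signal. Our handicapped protein is the unrecruited deaminase, and overexpression is our galactose. We could report Cas13 access where there was none.

With ordinary stop-codon reporters, overexpressed hyperactive ADAR2 edits without any guide. It causes most dark background, and the guide adds little. So test your nuclear reporter with the deaminase half alone, with and without guide, at matched expression, and require the complete lit system to clearly exceed both. If the margin is poor, compare deaminase variants, including wild type, before shortening guides, because E488Q/T490A lifts the leak along with induced editing.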